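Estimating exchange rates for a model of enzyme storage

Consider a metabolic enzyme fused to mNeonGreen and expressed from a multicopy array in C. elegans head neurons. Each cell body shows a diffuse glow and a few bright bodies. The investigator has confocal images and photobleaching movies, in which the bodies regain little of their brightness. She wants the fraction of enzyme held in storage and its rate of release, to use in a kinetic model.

These parameters mean something only if the enzyme would form bodies without its label. Unfused mNeonGreen, despite being monomeric in vitro, can form foci in these cells that recover only about a third of their bleached signal. A curve fitted now might describe aggregated tag. Single-copy expression weakens such foci without abolishing them, and moving the tag leaves their source in place.

Before fitting, image mNeonGreen alone with matched promoter, expression, neurons and age. Then replace the fusion's tag with mEYFP (A206K), which stays diffuse by itself, and compare both fusions at similar, near-native levels. Model only bodies that persist with mEYFP, are missing from the matching tag-only control and agree with antibody staining.

For mobility, bleach bodies and diffuse regions in about ten animals per condition. Begin with 200 ms at full power and 45 seconds of recording, adjusting until diffuse signal clearly bleaches and recovers. After correcting for background and imaging losses, calculate recovery as (final − postbleach)/(prebleach − postbleach). Low recovery cannot distinguish aggregates from genuine stable structures. Evidence on fusions is lacking, so each needs its own controls.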